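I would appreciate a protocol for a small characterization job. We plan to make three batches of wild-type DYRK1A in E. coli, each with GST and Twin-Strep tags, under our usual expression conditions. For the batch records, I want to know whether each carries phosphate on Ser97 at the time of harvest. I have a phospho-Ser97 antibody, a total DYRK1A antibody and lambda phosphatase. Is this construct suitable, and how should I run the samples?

Your wild-type construct is the right one. It causes trouble when someone needs Ser97 to gain phosphate after purification, as in an inhibitor assay. The site is modified during folding, and purified wild type adds essentially no more with ATP, so those assays use cold-expressed Y319E. You are asking about phosphate that is already there at harvest, which requires no further reaction.

1. Express all three batches under your usual conditions and record the temperature and induction time. Do not switch to cold expression, because that lowers the phospho-Ser97 you want to detect.
2. Harvest the cells and lyse them on ice with protease and phosphatase inhibitors. Clear the lysates by centrifugation.
3. Purify on Strep-Tactin and then glutathione resin, handling the batches identically. Do not add ATP.
4. Put a portion of each batch straight into SDS sample buffer. This is the sample for your records.
5. Wash two more portions into phosphatase buffer with manganese and without phosphatase inhibitors. Incubate one with lambda phosphatase and the other without it, then stop both with sample buffer.
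6. Run equal amounts of protein on duplicate gels and transfer them. Block with BSA, then probe one membrane for phospho-Ser97 and the other for total DYRK1A.
7. Image both without saturating the bands. Check that phosphatase removes or greatly weakens the phospho-Ser97 signal while the total protein remains. Rely on the site-specific signal, since a mobility shift does not identify which residue is modified.
8. Divide the phospho-Ser97 signal by the total signal for each untreated sample. This lets you compare batches on the same blot, although it does not give the percentage of molecules phosphorylated.

Go ahead with wild type, and record a batch as carrying Ser97 phosphate when it gives a band of the expected size that is sensitive to phosphatase.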